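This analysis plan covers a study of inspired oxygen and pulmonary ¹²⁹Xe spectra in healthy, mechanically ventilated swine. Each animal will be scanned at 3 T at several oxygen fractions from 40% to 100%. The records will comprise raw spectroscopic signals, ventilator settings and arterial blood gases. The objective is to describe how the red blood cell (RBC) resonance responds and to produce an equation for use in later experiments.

**Primary model.** We will regress RBC shift on arterial oxygen pressure (PaO₂), with an intercept for each animal. The human saturation curve is unsuitable because the porcine shift runs in the opposite direction and appears to continue declining once hemoglobin is saturated. We anticipate about −0.01 ppm per mmHg, or a 2 ppm decline overall. This expectation rests on little evidence, so we will estimate our own slope and also test shift = a − b × ln(PaO₂).

**Eligible scans.** Scans must have matched inflation, randomized oxygen order, about 20 minutes of equilibration, an immediately preceding blood gas and no prior gadolinium.

**Fitting.** Time-domain fits will use Lorentzian gas and RBC lines and a Voigt membrane line. Our averaged spectrum will supply starting values, since human bounds can exclude the porcine peak.

**Reference check.** We will report RBC-membrane separation with the gas-referenced shifts. A true response should narrow the separation while moving the membrane only about 0.1 ppm. Equal displacement will suggest a reference effect.

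**Scope.** The equation will apply only to healthy swine over the sampled pressures.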